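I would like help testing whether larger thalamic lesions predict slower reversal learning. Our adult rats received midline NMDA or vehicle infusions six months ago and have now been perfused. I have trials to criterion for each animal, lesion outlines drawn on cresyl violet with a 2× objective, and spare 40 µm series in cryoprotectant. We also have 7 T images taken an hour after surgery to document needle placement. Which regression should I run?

Remeasure the lesions before fitting anything, because your slope depends on those volumes. Cresyl violet stains glia, which obscures where neuronal loss ends. Low-power tracing recovers roughly half the damage, and less after six months, probably because gliosis recedes. You cannot assume that every rat is underestimated equally.

1. Block a spare free-floating series and incubate it in mouse anti-NeuN at 1:2000 for 18 hours at room temperature. Follow with biotinylated secondary antibody at 1:500 for one hour, avidin-biotin peroxidase and diaminobenzidine.
2. Working blind to behaviour, choose a random start and outline the neuron-free zone, including gliosis, on every fourth section.
3. Calculate volume as summed area × 0.16 mm. Sample more densely, adjusting that spacing, if the Gundersen-Jensen coefficient of error exceeds 7%.
4. Where tissue has collapsed, also compare spared thalamic volume with that of your vehicle rats.
5. If your placement images are T2-weighted, check the needle tip and multiply the summed bright areas by slice spacing. At 7 T, oedema is distinct and at its largest at one hour, while vehicle produces almost none. Little or no signal marks a probable failed infusion, which you should confirm on NeuN.
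6. Regress trials to criterion on NeuN volume among the NMDA rats. Inspect the residuals and report the slope and confidence interval, with and without confirmed failures.

Do not substitute MRI volume as the predictor. It runs about fivefold too large on average, and the factor differs so much between animals that dividing by five will not recover individual lesions.

The evidence for these proportions is limited, and other laboratories' findings are mixed. Check the discrepancy in your own adjacent sections, measuring an undamaged structure with both stains to rule out unequal shrinkage.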